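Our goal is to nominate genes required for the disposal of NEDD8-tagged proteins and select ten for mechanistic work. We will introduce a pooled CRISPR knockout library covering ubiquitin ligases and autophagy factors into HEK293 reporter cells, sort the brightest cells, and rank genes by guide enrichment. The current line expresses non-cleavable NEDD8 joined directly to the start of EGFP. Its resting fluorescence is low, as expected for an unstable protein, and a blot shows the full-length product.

Rebuild the reporter with a spacer between NEDD8 and EGFP, and verify its fluorescence per unit of protein before screening. The direct fusion is almost nonfluorescent in mammalian cells. Knockouts that stabilize it could stay outside the sorting gate, removing a whole pathway from the gene list. Neither low resting signal nor an intact band shows that the present line works.

1. Insert an eight-residue spacer, which can recover fluorescence without sacrificing rapid turnover. Do not omit it for fear of adding a lysine. Experience covers only one spacer in one mouse line, so compare two candidates in the screening cells.

2. Make sure precursor glycines 76 through 78 are changed to alanine. Blot for GFP with and without inhibitors, looking for fusion near 36 kDa and free GFP near 28 kDa. Traces of free GFP may supply much of a dark reporter's signal.

3. Drive accumulation with the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. Expect a weaker rise from blocking only the proteasome or autophagy.

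4. Measure matched samples by flow and by blotting within the linear range. Calculate brightness = (treated mean fluorescence − untreated mean fluorescence) / (treated band intensity − untreated band intensity). Include a destabilized GFP known to fluoresce on the same blot. If a candidate is severalfold dimmer, do not sort with it. Redesign the spacer, or test a smaller gene set by blot.

5. Run a cycloheximide chase with a blot readout to confirm that the chosen fusion still disappears quickly. A half-life of roughly half an hour is a useful benchmark.

6. Screen with the validated line, rank genes by enrichment over unsorted cells, and confirm the ten nominees by blot. Before excluding autophagy, blot cells in which it is blocked, because the spaced reporter's fluorescence response is established only for E1 inhibition.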